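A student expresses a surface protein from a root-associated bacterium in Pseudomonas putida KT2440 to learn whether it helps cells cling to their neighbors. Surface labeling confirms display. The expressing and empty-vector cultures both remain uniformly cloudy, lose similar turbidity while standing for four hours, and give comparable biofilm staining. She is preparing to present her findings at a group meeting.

**1. Do her results show that the protein has no effect on cohesion?**

They do not. Settling requires free cells to collide and build sinking clumps, while biofilm staining requires attachment to a surface. Both can miss associations that form only when cells are pressed together. She can say that suspended cells showed no added aggregation under her conditions, but cohesion after forced contact remains untested.

**2. What should she do next?**

She should measure how fast an intact pellet disperses. She grows both strains to late exponential phase, dilutes them in growth medium to OD600 0.5, and places 5 mL in identical 15 mL tubes. She spins these at about 3,200 × g for 5 minutes at 4 °C.

Crucially, she neither removes the supernatant nor vortexes, since breaking up the pellet destroys what she wants to measure. She rolls the tubes at 33 rpm at room temperature and reads three 100 µL samples from the top at 0, 30, 45, 60, 90 and 120 minutes. Afterwards, she resuspends each tube completely and compares total OD, because growth differences or lysis could imitate cohesion.

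The settings rest on narrow evidence, so she first adjusts the spin and sampling until the control disperses across several readings. She then performs at least three independent experiments, with four-hour settling alongside.

**3. How should she interpret the curves?**

For each strain and experiment, she calculates AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. She applies one-way ANOVA with Tukey's test, treating experiments as replicates. A smaller AUC suggests stronger associations, though packing or tube adhesion may contribute. It does not establish bond strength, direct binding or a role on roots. A negative conclusion requires confirmed display and a confidence interval for the difference within a prechosen margin. She reports all three assays separately.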